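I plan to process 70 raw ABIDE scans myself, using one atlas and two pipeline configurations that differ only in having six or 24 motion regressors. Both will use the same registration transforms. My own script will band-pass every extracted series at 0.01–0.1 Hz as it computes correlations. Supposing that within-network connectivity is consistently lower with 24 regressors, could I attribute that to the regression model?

Misalignment is the obvious rival explanation, but your shared transforms exclude it.

Pipeline comparisons can also fail when someone else's label stands in for knowledge of what ran, allowing an omitted step to masquerade as another's effect. ABIDE's prepared NIAK series are a case: the "filtered" ones equal the unfiltered ones, unlike those of the other three pipelines. Users of those downloads must compare variants and spectra, then match the filtering.

You inherit no such label. You start from raw scans, and both arms pass through your one filter. So yes, you could attribute the drop to the regression model. Convert correlations with z = arctanh(r), take within-subject differences for each network, and report their means and confidence intervals as the effect of using 24 regressors instead of six.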